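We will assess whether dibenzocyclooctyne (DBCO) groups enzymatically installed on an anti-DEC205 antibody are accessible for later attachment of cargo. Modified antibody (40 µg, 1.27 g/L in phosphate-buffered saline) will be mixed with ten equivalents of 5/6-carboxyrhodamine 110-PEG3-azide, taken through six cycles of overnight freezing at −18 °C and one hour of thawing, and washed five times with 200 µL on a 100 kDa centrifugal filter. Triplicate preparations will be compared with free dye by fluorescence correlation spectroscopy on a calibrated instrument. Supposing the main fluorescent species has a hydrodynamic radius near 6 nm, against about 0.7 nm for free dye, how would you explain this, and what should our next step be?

A 6 nm radius is what you would expect for dye travelling with an intact IgG, so the way to be misled is for it to travel there without having clicked. Neither instrument calibration nor the free dye comparison distinguishes covalent attachment from adsorption.

To explain your main species, though, adsorbed dye would have to survive five washes and then dilution to the nanomolar concentrations used for correlation spectroscopy. That requires tight binding or very slow release. Carboxyrhodamine 110 with a short PEG linker is fairly hydrophilic, so any sticking should be weak and largely wash out. Meanwhile, roughly 8.5 µM antibody with 85 µM azide, further concentrated in the liquid pockets during freezing, provides good conditions for the click reaction.

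Repeated freezing in phosphate-buffered saline could also aggregate the antibody and trap dye. However, aggregates abundant enough to dominate would give a larger radius and bright bursts in the traces, which does not fit a main species near 6 nm.

I would read this as successful clicking of the dye to largely monomeric antibody, showing that at least some DBCO groups are accessible to a small azide. It does not tell you what fraction reacted. Go on to a small-scale conjugation with your actual azide-bearing cargo, which may be more sterically demanding, then check coupling by SDS-PAGE and confirm DEC205 binding. Running the dye conjugate on that gel should show a fluorescent heavy chain, if that carries the modification, and would confirm covalency cheaply.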